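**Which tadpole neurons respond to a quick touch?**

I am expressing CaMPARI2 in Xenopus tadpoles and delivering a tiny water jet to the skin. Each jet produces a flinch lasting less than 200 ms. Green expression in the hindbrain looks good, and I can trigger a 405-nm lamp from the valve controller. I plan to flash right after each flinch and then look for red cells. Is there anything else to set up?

**Best answer**

Add a wait before the flash. After a brief burst, CaMPARI2 tends to convert best with light starting about 500-750 ms after the stimulus, probably because calcium and the indicator need time to respond. Flashing right after the flinch risks faint, inconsistent labeling. That range comes from zebrafish, and findings vary among labs, so verify it in tadpoles. Compare repeated 250-ms flashes starting 250, 500, 750 and 1,000 ms after the jet against controls lit just before it. Pick the delay that reliably gives high red/green enrichment in regions chosen beforehand.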